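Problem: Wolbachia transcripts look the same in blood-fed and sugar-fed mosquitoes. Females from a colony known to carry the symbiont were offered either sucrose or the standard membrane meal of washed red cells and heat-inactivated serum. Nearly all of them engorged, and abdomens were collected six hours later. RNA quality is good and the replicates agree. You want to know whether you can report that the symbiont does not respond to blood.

Possible cause: Heating the serum is itself a treatment. It disables components that otherwise stay active in the midgut for hours, so it can erase an early rise in Wolbachia transcripts and shift hundreds of host genes. Good feeding and tight replicates cannot reveal this.

Remedy: Add a matched unheated group.

1. Split each donor's serum, checking that the supplier has not heated it. Hold half at 56°C for 30 minutes and keep half fresh or promptly frozen.
2. Mix each half 1:1 with the same washed red cells, and check complement activity by hemolysis assay.
3. Feed both meals and sugar in parallel, starting with four pools of five abdomens per group.
4. At six hours, estimate all three pairwise differences with confidence intervals. Unheated versus sugar best approximates natural feeding, and unheated versus heated isolates heating.

Until then, report "no detectable change after a meal containing heat-inactivated serum." The evidence is limited to one Aedes albopictus population and time point, so let this comparison establish the effect in your colony.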